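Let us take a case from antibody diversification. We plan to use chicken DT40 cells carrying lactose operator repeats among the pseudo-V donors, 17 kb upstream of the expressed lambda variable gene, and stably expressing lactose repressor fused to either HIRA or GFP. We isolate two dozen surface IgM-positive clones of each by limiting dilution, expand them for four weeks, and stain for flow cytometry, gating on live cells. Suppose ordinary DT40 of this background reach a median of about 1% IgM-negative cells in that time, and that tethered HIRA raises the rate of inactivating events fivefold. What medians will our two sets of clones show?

Four weeks at a doubling time of roughly 10 to 12 hours gives about 60 generations. A median of 1% therefore corresponds to roughly 2 × 10⁻⁴ net losses per cell per generation, and a fivefold increase to just under 10⁻³. The first loss typically appears when a clone contains a few thousand cells or fewer, so most of the period contributes to steady accumulation. Early jackpots affect individual clones much more than the median, provided passages carry many thousands of cells.

One concern is that the array, or repressor bound to it, shifts the baseline by impeding replication or altering donor chromatin. To change the prediction materially, it would have to alter the loss rate about twofold or strongly slow growth. Even a 10% reduction in divisions would only turn 1% into 0.9%. The array lies 17 kb from the gene being mutated, leaves its promoter and coding sequence intact, and is one small obstacle in a region that forks can reach from either side. A large effect is unlikely, and both sets of clones carry the same array and DNA-binding domain.

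The other concern is that accumulation might flatten. Depletion of positive cells is trivial, since 1 − exp(−0.05) is 4.9%. Gene conversion can restore IgM, but reversion would need to approach 1% per generation to remove a quarter of the negative cells, roughly ten times the accelerated forward rate. Any growth disadvantage of negative cells is already included in the 1% benchmark and would reduce both groups in about the same proportion.

The expected medians are about 1% IgM-negative cells for the GFP fusion and about 5% for the HIRA fusion, with individual clones scattered widely and a few well above those values.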